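Dear student,

Whenever a test needs two things to be true before it responds, its silence can't tell you which was false. Consider a phosphate transporter tested by whether it lets transporter-deficient yeast grow. A feeble one may work and still yield no colonies, probably because growth requires it to import enough for the entire cell.

Or consider the standard score for vaccine injury in trout. It rises mainly when abdominal organs stick together, so fish with abnormal pigment or fluid, but no adhesions, get reassuring marks. In each case something real is recorded as absent because a further event didn't follow. Now to your project.

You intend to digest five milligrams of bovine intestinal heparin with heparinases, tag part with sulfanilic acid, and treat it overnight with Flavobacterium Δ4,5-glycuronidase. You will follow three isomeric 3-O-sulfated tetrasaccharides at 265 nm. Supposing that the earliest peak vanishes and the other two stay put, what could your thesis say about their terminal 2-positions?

Two of those assignments would rest on nothing happening. The free 2-OH is your transport or your injury, while cleavage is your colony or your adhesion. Between them stands the enzyme's taste for the rest of the molecule. It favours a 6-O-sulfated neighbouring glucosamine, which probably explains some of its refusals. You might therefore draw two structures with a sulfate in the wrong place.

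You could claim support for a free 2-OH in the first peak. The others would remain open, because these tetrasaccharides commonly resist without any terminal 2-O-sulfate, even as another peak digests. Please take 100 µL of fresh tagged digest, dilute it fourfold in 5 mM sodium phosphate, pH 7.0, and add 20 milliunits of Δ4,5 2-O-sulfatase alone. After 24 hours at room temperature, compare it with an untreated portion. A 2-O-sulfated isomer will give way to a product 79.96 Da lighter that elutes elsewhere. Then run your untagged material beside known compounds, as that sulfate moves the maximum near 232 nm down about 2 nm. Write "tentative" wherever the two disagree.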